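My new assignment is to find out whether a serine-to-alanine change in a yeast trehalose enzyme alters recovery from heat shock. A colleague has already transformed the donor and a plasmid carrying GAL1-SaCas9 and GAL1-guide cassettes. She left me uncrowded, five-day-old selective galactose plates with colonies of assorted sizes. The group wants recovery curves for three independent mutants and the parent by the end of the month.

These curves will mean nothing unless the clones carry the substitution. If I start cultures from the three most vigorous colonies, I could easily compare wild type with wild type and report no effect.

The reason is the repeated GAL1 promoter. Recombination between the copies tends to give big, rarely edited colonies, probably because those cells keep the marker but shed the burden of cutting. I want the small ones, whether or not this serine matters for growth.

I will note sizes, restreak twelve small isolated colonies, and include a few big ones to check that the pattern holds for her vector. I will amplify from outside the donor arms and confirm the codon by sequencing clean products, since product length cannot reveal a substitution. The fraction that proves correct will tell me roughly how many more to screen to reach three.

Before any heat shock, I will cure the plasmid and check ordinary growth against the parent. A clone that still lags might be petite, which would confound its recovery curve.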